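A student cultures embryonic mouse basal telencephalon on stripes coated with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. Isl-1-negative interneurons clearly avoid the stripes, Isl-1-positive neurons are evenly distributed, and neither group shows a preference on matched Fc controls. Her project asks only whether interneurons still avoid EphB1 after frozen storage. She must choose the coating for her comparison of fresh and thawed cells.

Question 1: When can this coating mislead?

Answer: It can mislead when evenly spread cells are declared unresponsive. Stopping may require more protein than repulsion, so that claim calls for testing about fivefold higher.

Question 2: Does that concern affect her project?

Answer: No. She is measuring only interneuron avoidance, which this dose already reveals.

Question 3: How should she proceed?

Answer: She should keep her coating and controls, then compare D_on/(D_on + D_off) between fresh and thawed cultures, where D is interneuron density on or off the stripes. Values below 0.5 indicate avoidance.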